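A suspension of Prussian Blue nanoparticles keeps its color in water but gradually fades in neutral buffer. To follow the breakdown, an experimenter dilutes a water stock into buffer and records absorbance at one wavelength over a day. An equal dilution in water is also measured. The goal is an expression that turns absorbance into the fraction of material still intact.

Start from the Beer-Lambert law. With negligible scattering, blank-corrected absorbance is A = εlc, where l is path length, c is intact concentration, and ε depends on pH. At pH 7.4, the band reversibly blue-shifts and weakens within seconds, without any change in c.

Dividing by the water reading gives

A(buffer, t) / A(water) = [ε(buffer) / ε(water)] × c(t) / c(0).

The bracketed factor is roughly 0.8, so this ratio understates survival by about a fifth. The factor may differ between formulations, so it should be cancelled by measurement.

Because decomposition takes hours, a reading within a minute of mixing into buffer already has the new ε while c is still essentially c(0). Therefore,

100 × A(buffer, t) / A(buffer, 0) = 100 × c(t) / c(0).

In practice, blank with buffer, mix each replicate into that buffer at the assay temperature, and immediately read its own reference. Cancellation requires constant wavelength, temperature and pH. If the first few readings fall quickly, extrapolate them to the mixing time.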